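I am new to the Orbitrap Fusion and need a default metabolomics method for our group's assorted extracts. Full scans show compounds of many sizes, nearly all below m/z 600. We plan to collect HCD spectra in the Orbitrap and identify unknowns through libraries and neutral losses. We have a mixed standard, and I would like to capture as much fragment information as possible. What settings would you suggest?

Use a fixed first mass of about m/z 85, and acquire the smallest fragments separately. Starting at 50 seems more inclusive, and works on a Q Exactive. However, the Fusion's useful fragment range ends near five times the starting value, despite the familiar fifteenfold rule. From 50, compounds above about 250 lose intensity in the large fragments your identifications depend on. From 85, that soft boundary moves to about 425.

To recover amino acid ions such as 70, 72 and 84, add a scan or injection from 50 for precursors under 250. If an essential fragment lies well beyond 425, divide its m/z by five and try that start for its precursor.

Treat 85 as a working compromise, since the effect has not appeared consistently across laboratories. Inject your mix at 50, 70, 85 and 100 without altering energy or ion filling. Watch the absolute signals of large fragments and intact precursors, and keep the lowest setting that preserves them. Then tune collision energy and inspect head-to-tail library comparisons, giving the heavier standards their own review.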